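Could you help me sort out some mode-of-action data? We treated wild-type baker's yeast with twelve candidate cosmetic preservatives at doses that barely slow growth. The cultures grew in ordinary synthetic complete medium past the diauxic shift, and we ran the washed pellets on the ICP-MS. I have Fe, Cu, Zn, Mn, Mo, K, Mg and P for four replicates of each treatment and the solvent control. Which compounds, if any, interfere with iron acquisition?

Most people would rank by iron, but yeast with impaired uptake can keep Fe, Cu, Co, Mn and Zn normal while molybdenum rises. Shortlist compounds giving high Mo, low Fe or low Cu, since some labs do see those metals fall. Read high Mo first as possible iron deficiency, perhaps through poor copper supply. Mitochondrial damage is the main alternative, especially with low K and Mn. Evidence for the Mo-only pattern is thin and comes from mutants, so confirm that iron limitation raises Mo in your setup, then test whether iron or copper reverses each compound's effect.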